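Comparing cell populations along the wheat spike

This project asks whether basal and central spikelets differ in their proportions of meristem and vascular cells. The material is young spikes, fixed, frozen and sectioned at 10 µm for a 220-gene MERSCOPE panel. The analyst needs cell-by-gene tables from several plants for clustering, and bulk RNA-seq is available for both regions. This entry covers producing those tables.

The customary rule is to image only transparent sections, but good wheat sections may never qualify, probably because their walls remain. That rule could leave you with no cells to compare.

1. Mount extras, because replicates vary in quality.
2. Before hybridization, image autofluorescence at 10× in the DAPI channel, photobleach for 3–8 hours in 70% ethanol, and reimage at identical settings. Background competes with the transcripts that identify cells.
3. After hybridization and embedding, give one day in clearing buffer with proteinase K at 47 °C. Stop on time, since appearance is a poor guide.
4. Hold in enzyme-free clearing buffer at 37 °C for one to four days to meet your booking.
5. Reinspect on imaging day before staining, and bleach 3 more hours if background is high.
6. Verify DAPI and PolyT staining. Distinct nuclei over reduced background qualify a slide, however visible the tissue.
7. Before clustering, check counts, blanks, markers and agreement with bulk RNA-seq, because poor detection distorts cell assignments.

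These timings have not been optimized. Archive inspection images to learn what background gives acceptable data.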